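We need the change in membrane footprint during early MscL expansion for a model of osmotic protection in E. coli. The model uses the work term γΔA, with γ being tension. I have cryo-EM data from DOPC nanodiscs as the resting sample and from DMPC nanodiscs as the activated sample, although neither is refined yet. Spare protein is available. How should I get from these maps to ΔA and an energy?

Subtracting those footprints would probably give a ΔA near zero and wrongly imply that tension does almost no work. Both lipids leave MscL closed in nanodiscs, however thin DMPC is in bulk.

You first need an expanded sample, and the lipid to try is high-melting DSPC, assembled cool. Combine His-tagged MscL, untagged MSP1D1 and DSPC at about 1:1:80 by moles, using lipid dissolved in 20 mM cholate and 0.05% DDM. After 40 minutes at room temperature, strip detergent with beads overnight at 4 °C and isolate discs by nickel affinity.

Check a spin-labeled batch by DEER for a repeatable shift from closed distances, with DOPC as the reference. Then image, sorting initially without symmetry for flattened particles. Increased deuterium uptake around the pore entrance would provide independent support.

Measure both transmembrane footprints with the same boundary definition and take ΔA = A(expanded) − A(closed). Carry generous uncertainty into γΔA, since heterogeneous particles give coarse maps. Your answer will describe partial expansion only. Take γ from your cell model, because tension within DSPC discs remains a hypothesis.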